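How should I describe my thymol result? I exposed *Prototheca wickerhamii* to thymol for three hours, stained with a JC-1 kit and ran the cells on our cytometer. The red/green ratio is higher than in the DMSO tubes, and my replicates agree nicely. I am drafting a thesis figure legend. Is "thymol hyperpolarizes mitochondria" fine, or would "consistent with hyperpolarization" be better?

Neither is supported yet. In *P. wickerhamii*, the uncoupler CCCP can raise the JC-1 ratio even though it should collapse the potential. Evidence for this is thin and the cause is unknown, so check your own cells. Agreement among replicates only shows that the fluorescence shift is repeatable.

Stain DMSO, thymol and CCCP samples together, ideally using several CCCP concentrations. Include unstained treated cells for background. From corrected signals, calculate F = (red/green of sample)/(red/green of DMSO) for each replicate.

Look at CCCP before thymol. An F clearly below 1 provisionally supports the usual reading, which you should confirm using another potential probe that passes its own uncoupler test. If CCCP gives F near or above 1, assign no direction. You cannot conclude that thymol depolarizes either, since JC-1 may be responding to something else.

For now, write: "Thymol increased the JC-1 red/green ratio, possibly reflecting mitochondrial perturbation. The assay was not validated here and has behaved paradoxically in this species, so whether and how potential changed remains unknown."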